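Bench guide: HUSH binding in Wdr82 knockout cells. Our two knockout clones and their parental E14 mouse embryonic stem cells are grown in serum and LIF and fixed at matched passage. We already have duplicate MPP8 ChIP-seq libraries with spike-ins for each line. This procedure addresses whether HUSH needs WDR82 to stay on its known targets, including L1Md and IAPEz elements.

1. Add TASOR ChIP-seq in parental and knockout cells, ideally using an endogenous tag. MPP8 also binds independently of HUSH, even on known targets.
2. Group sites by TRIM28 occupancy, keeping L1Md and IAPEz apart, because independent binding is prominent at TRIM28-bound LTRs.
3. Compute normalized log2(knockout/parental) for both subunits in each group, since they can move in opposite directions.
4. Judge HUSH by TASOR, which defines it. TASOR loss with MPP8 gain means less HUSH and more independent MPP8. Without TASOR data, report HUSH occupancy at TRIM28-bound sites as unresolved.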